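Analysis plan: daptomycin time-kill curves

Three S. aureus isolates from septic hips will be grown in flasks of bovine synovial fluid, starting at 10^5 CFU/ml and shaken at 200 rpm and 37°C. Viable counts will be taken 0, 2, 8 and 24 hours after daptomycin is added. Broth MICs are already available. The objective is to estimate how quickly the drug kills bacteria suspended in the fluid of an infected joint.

Curves will be stratified by aggregate size at dosing. Joint fluid can carry microscopic aggregates or visible clumps, which may die at different rates, and a single convenient dosing time would represent just one stage.

Each isolate and fluid lot will first be piloted in the study flasks, using visual inspection and SYTO 9 confocal measurement of each aggregate's widest span. We expect 5–30 µm aggregates near six hours and visible clumps near nine. This must be verified, because findings differ among laboratories and some setups clump within two hours.

The microscopic arm will receive drug when most cells lie in 5–30 µm aggregates and nothing is visible. Flasks in this arm that have already clumped will be restarted with a shorter incubation. The visible arm will receive drug once clumps can be seen. Poor killing will never be an inclusion criterion, since that would predetermine the finding.

Parallel flasks will be harvested whole, sonicated and digested with proteinase K before plating. Log kill will be log10(count at dosing) minus log10(count at sampling). We will report each arm separately and generalise only where they agree.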